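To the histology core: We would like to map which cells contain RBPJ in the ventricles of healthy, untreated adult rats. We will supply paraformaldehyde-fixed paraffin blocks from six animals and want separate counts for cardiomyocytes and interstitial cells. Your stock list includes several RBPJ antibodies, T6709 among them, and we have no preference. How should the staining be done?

Reply: Your map would ask one reagent to find a protein in whatever state it happens to be. A detector recognises only a small feature of its target, and molecules that lack or conceal that feature are scored as missing. On western blots, for instance, a serum raised against a bare peptide can overlook the same protein carrying a fatty acid nearby, possibly because the fat covers the binding site.

RBPJ is present both with and without Notch activation, and your resting hearts probably have little Notch activity. An antibody favouring the activated state would leave whole cell populations off your map.

T6709 appears to be such an antibody. It can leave unstressed adult mouse heart almost blank although the protein is there. Results differ between labs, and in rat this is only a suspicion, so please include an injured heart for a pilot if you have one.

We suggest a total-RBPJ antibody, Cell Signaling's rabbit monoclonal D10A4, starting at 1:300 overnight at 4°C after pH 9 heat retrieval. Compare both clones on adjacent sections, and use D10A4 for the map once it gives clear nuclear staining in resting rat tissue.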